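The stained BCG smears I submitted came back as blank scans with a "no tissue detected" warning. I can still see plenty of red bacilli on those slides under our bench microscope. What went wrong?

Most likely the scanner's automatic tissue detection missed your smears. It uses a low-resolution preview to find something resembling a tissue section, and a thin bacterial film can look like empty glass. Since you can still see red bacilli, the staining is fine and the same slides can be rescanned.

For the next attempt:

1. Remove any immersion oil, with a brief xylene rinse if the smears are unmounted, since wiping takes cells off. Coverslip with a resin mountant, as most scanner objectives expect one.
2. Circle each smear on the underside with a fine marker, and tell us where the bacilli are densest.
3. Request a manually drawn scan area with tissue detection switched off, so sparse regions aren't skipped.
4. Ask for focus points placed on stained clumps, away from the ink. Autofocus also struggles with smears, so a small z-stack, say five planes 0.5 µm apart, is worthwhile.
5. Specify at least 40x, or 60x to 100x oil if available and you need to count individual bacilli.

Send one well-populated slide first, with a photo from your microscope for comparison, and check a small test scan before resubmitting the batch. If the scanner still can't hold focus or resolve the rods, photograph a fixed pattern of fields on your bench microscope at 100x oil.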